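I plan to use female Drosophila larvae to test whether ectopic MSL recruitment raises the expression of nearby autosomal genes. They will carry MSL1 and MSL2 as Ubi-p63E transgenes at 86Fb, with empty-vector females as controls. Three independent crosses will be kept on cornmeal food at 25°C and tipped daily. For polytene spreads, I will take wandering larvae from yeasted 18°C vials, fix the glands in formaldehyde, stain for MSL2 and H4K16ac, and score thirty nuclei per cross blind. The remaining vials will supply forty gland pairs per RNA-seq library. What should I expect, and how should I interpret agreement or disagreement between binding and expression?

My first concern is whether these females will live to wander. Females normally avoid dosage compensation because Sex-lethal blocks MSL2 translation, and MSL1 is unstable without its partner. Supplying both ubiquitously removes both limits, and the complex should favour its high-affinity sites on the two X chromosomes. That pushes roughly a sixth of all genes towards as much as twice their proper output, so I think death or severe delay before late third instar is likely. Three libraries need 120 experimental females, plus those for spreads. At an illustrative 5% survival, I would need about 5,000 embryos carrying both transgenes, and the survivors might be those expressing them least.

Insertion effects worry me little, provided the empty vector also sits at 86Fb. Daily tipping should limit crowding, and thirty blind-scored nuclei should reveal recurrent bands, with the cross as my replicate. Temperature matters more, because spreads from 18°C and RNA from 25°C could reflect different amounts of complex and differently selected survivors.

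If I get larvae, I expect bright X staining, weaker autosomal sites and local increases well below twofold. A band locates binding only to tens of kilobases or more, so one gene rising 1.5-fold among ten would lift the regional average by just 5%. Binding without a detectable increase would therefore be weak evidence against activation. Increases concentrated at sites with both MSL2 and H4K16ac, normalised to unbound autosomal genes, would support a local effect, while changes elsewhere could simply reflect X overexpression or sickness.

Before scaling up, I will run one small cross and count wandering transgenic females against their brothers, allowing extra days for stragglers. If they are scarce, I will move to salivary-gland GAL4 driving UAS versions of both genes, sparing the rest of the animal. Either way, spreads and RNA will come from the same vials at one temperature.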